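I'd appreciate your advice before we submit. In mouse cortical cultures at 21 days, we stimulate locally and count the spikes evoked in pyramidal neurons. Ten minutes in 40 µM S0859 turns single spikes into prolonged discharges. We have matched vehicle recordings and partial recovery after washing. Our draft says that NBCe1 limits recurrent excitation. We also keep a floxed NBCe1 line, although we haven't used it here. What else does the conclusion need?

It needs evidence that you have not simply blocked inhibition. At 50 µM, S0859 can remove postsynaptic GABA-A responses within minutes without suppressing glutamatergic currents. That could produce your discharges and would pass both vehicle and washout controls. The evidence is slim, potency at 40 µM is unsettled, and independence from transport is only presumed, so work through the following steps.

1. Challenge the receptors directly in 21-day cultures. Deliver 30 µM isoguvacine focally before, during and after your ten-minute treatment. Keep tetrodotoxin present so that changes in network firing cannot mislead you.

2. Make these recordings in whole-cell mode at several potentials, with known chloride and strong pH buffering. Fit I = g(V − E_GABA), where g is conductance and E_GABA is the reversal potential. Receptor inhibition reduces g, while altered anion gradients chiefly shift E_GABA. Calculate the fraction blocked, 1 − g_drug/g_baseline, and compare it with the loss over ten minutes of vehicle.

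3. If conductance declines, find a gabazine concentration that gives an equal reduction and repeat your stimulation protocol. Comparable discharges would mean that receptor block is a sufficient explanation.

4. Use the floxed line, which matters most for your claim. Delete NBCe1 with Cre, measure pH recovery from an acid load, and confirm that GABA-A conductance survives. Measure resting pH, chloride and E_GABA too, since deletion may leave them unchanged. Then see whether deletion alone prolongs firing. Finally, add S0859 to the deleted cultures. Any effect that remains does not require NBCe1, although other sodium-bicarbonate cotransporters could contribute.

Keep your conclusion only if a manipulation that spares GABA-A conductance reproduces the discharges. The transporter may well have a role, but for now the draft should read, "S0859 prolonged evoked firing; these experiments do not distinguish GABA-A inhibition from cotransporter inhibition."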